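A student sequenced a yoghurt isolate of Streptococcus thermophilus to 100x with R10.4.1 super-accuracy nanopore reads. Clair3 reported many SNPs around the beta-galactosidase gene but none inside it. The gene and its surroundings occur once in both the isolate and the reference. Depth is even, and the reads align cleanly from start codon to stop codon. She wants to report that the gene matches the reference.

**1. Why would labelling this gene "unresolved" be a mistake?**

It would discard a sound result. That label suits long, variant-dense repeats, where reads land on the wrong copy and dilute true alleles, so Clair3 can miss SNPs despite normal depth.

**2. Which fact settles this case?**

The region occurs once in each genome. No second copy exists to exchange reads with, however many SNPs lie nearby.

**3. What should she write?**

She should report that the gene matches the reference, citing full coverage, clean alignments and no variant calls.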